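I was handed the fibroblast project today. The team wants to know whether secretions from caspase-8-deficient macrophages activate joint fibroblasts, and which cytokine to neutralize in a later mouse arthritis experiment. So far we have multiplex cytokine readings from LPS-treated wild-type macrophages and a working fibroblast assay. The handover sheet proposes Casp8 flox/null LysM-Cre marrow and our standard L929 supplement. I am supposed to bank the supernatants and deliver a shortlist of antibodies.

My shortlist will only mean something if the secreting cells really lack caspase-8, and the proposed culture may give me none that do. With one allele already null, a single excision could kill a young progenitor, leaving Cre escapers to fill the plate. I would then be banking essentially control supernatant.

So I'll ask for flox/flox LysM-Cre mice, where the second excision may come late enough to be tolerated, and use their Cre-negative flox/flox littermates for comparison. I'll also drop the undefined L929 supplement and buy enough recombinant M-CSF for 100 ng/mL.

Should I include necrostatin-1 throughout as insurance, or cross out Ripk3? No, because the cells can grow without either, and both would mute the very cytokines I have to rank. Z-IETD-FMK won't save me the breeding, since it doesn't faithfully mimic deletion.

My base medium will be DMEM with antibiotics, 10% fetal calf serum, 2 mM glutamine and 1 mM pyruvate. On day 6 I'll seed six-well plates at 1.75 million cells per well, keeping spare cells for PCR, immunoblot and macrophage markers. Nothing goes onto fibroblasts until deletion is confirmed and I've compared yields.

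On day 7 I'll add 10 ng/mL LPS and harvest after 3, 6 and 12 hours. A separate set gets 30 µM necrostatin-1 with the LPS to test RIPK1 involvement. I expect higher TNF and IL-6, lower IL-10 and IL-12/23p40, and IL-1β without ATP. I need LDH readings because material from dying cells could also activate fibroblasts, and a cell-free LPS control for carryover. Then I can rank the elevated cytokines by whether neutralizing each reduces fibroblast activation.

Not every lab gets this to work, and both the timing story and the high dose lack direct tests. I'll pilot the two changes together. If deletion or yield stays poor, my fallback is a Ripk3- or Mlkl-deficient background with matched controls, and I'll warn the team that it could change the shortlist.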